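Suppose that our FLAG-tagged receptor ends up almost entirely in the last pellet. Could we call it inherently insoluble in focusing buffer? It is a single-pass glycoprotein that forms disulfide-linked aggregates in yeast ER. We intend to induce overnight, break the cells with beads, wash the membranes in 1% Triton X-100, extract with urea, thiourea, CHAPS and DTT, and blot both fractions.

You would be measuring solubility after removing the environment in which the aggregate formed. Preparation can create the very property being tested: membrane-embedded clumps may grow once their lipid is gone, probably as their oily segments meet.

Triton can do this to receptors like yours, turning aggregates that focusing buffer dissolves into ones that it cannot. Your result would describe only the washed material, and you might blame the protein for something the wash had done.

To test the claim, split fresh membranes prepared without detergent. Wash one half as planned and leave the other unwashed. Mix each for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, then spin for 45 minutes at 16,000 × g. Boil the pellets in 4% SDS with DTT and blot equal proportions of all fractions. If the unwashed receptor dissolves, abandon the claim and keep future washes detergent-free.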